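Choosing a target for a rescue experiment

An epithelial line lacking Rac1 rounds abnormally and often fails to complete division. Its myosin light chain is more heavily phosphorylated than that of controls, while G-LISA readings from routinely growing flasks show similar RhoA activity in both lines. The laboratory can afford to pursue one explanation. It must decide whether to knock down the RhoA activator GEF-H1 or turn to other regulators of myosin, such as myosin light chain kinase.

The choice depends on whether RhoA has really been excluded, and these readings cannot exclude it. Rac1 loss can raise RhoA activity specifically in G2. Because G2 cells are a minority in a growing flask, even a doubling may lift the average by only a tenth or two. Measure activity by phase before choosing a target.

1. Seed both lines to reach similar, subconfluent densities at harvest. Keep serum constant, because starvation depletes G2 cells.
2. Pilot the arrests in both lines. Choose the shortest exposures that give comparable enrichment by DNA content without killing cells.
3. Prepare three conditions that finish together. Leave one asynchronous with vehicle. Arrest another at G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block. Arrest the third in G2 with about 9 µM RO-3306 for 16–20 hours. Nocodazole is unsuitable because it holds cells in mitosis, where the mutant may die.
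4. Harvest G2 cells as the block ends. Mutants may enter mitosis sooner after washout, so waiting would compare different phases.
5. Lyse quickly on ice, equalize protein and assay RhoA. Compare genotypes within each condition in at least three independent experiments.
6. Blot matched lysates for cyclin E to confirm G1/S and cyclin B1 to confirm G2. Check that phospho-histone H3 is low in G2, and use cleaved caspase 3 to detect death. Measure total RhoA and the ratio of phosphorylated to total myosin light chain.

If the mutant has excess activity in G2, pursue GEF-H1 and ask whether knockdown corrects RhoA activity, myosin phosphorylation and rounding. Rescue with Y-27632 or 5 µM blebbistatin would support a role for excess contractility. Confirm rescue in unsynchronized dividing cells, since arrest can alter signaling.

If no fraction differs, other myosin regulators become more attractive. However, the evidence for G2 timing comes from a single cell model, so consider phases you have not sampled.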